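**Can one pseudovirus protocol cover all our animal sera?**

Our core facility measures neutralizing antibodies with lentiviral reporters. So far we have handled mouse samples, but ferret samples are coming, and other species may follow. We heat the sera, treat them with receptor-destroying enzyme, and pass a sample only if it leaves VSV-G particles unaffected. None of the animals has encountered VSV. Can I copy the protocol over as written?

**Best answer**

Validate the control envelope for each species before copying that pass rule. Ferrets need no VSV exposure for their serum to neutralize VSV-G, and the activity can survive your pretreatment. You could fail perfectly usable samples.

Keep VSV-G for mice. For ferrets, begin with RdPro, a modified RD114 envelope. For anything else, try both.

Take several immune and pre-immune sera through the complete dilution range with your own cells, backbone and pretreatment, watching the most concentrated wells closely. Subtract background, then express each virus's signal as a percentage of its own background-subtracted no-serum signal. A usable control sits near 100%, within a tolerance based on no-serum replicates, and shows no trend with dose. Write your pass rule afterward, and revisit it whenever the source or treatment changes.

A drop in VSV-G alone does not invalidate a titer when RdPro is flat and pre-immune serum spares the target. A drop in both calls for checking toxicity or general inhibition.

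Published support is slim, so confirm RdPro's behavior yourself. None of this establishes a problem with human sera.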